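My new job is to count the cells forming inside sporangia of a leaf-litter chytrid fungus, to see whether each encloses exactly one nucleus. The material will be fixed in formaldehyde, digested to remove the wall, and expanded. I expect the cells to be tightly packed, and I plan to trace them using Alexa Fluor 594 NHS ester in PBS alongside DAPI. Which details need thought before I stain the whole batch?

A rushed count could merge two neighbours into one binucleate cell if their shared edge barely stains. In expanded Plasmodium falciparum schizonts, DyLight 488 NHS ester shows protein-dense bodies in PBS, whereas 3% BSA/PBS reveals red cell, parasite and nuclear membranes. BSA must accompany the dye, as blocking is insufficient.

With another organism and dye, I could see either a benefit or none. I will split a blocked gel, apply 10 µg/mL dye in each diluent, and image both pieces alike. The batch gets BSA if it makes cell and nuclear borders easier to follow.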